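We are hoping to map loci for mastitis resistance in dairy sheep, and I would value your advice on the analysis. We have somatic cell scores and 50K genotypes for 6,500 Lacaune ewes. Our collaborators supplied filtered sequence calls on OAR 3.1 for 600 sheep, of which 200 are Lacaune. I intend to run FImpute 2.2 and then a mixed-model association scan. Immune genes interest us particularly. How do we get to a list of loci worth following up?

Your biggest decision comes before imputation. Filtered data still contain short regions with very many sequence variants and too few array markers to separate haplotypes. One can halt FImpute for a whole chromosome, while others silently weaken your scan.

1. Locate them first. Count sequence variants and array markers in non-overlapping 1-Mb windows. Lacking a validated cutoff, use each chromosome's medians to flag marker shortages, especially those with a surplus of variants.

2. Exclude 70–74 Mb on chromosome 10 from the reference, the ewes' genotypes and the map, and renumber the marker indices. Support for this is limited and panels differ, so you can check by also running that chromosome intact.

3. Keep but flag the major histocompatibility complex, at about 25–28 Mb on chromosome 20. It imputes poorly, so a missing signal there would not rule out those immune genes. Expect weak patches on chromosomes 4, 7, 14 and 21 and at chromosome ends too.

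4. Should another chromosome abort, cut its most extreme flagged block and resubmit before raising the memory allocation.

5. Divide the sequenced Lacaune into five groups. Withhold each from the reference in turn, mask it to 50K and impute it. Plot the mean correlation with true genotypes per megabase, because chromosome averages conceal local failures.

6. If computing allows, consider Eagle and Minimac3. They should complete every autosome and give slightly more accurate dosages, although the chromosome 10 block will remain poor. Begin by retaining R² above 0.4, and tune that by plotting validated accuracy against binned R². This can discard over half of missense variants, so inspect rejected candidates near peaks.

7. Run your mixed model and display window accuracy beneath the association plot. Prioritise peaks in accurate windows, distrust those where the correlation is under about 0.7, and list excluded intervals as untested.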